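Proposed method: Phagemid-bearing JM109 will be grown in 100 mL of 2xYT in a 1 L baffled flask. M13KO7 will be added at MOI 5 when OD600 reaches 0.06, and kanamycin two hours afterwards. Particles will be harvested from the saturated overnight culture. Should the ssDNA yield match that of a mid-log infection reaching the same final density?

Reviewer's comments: This prediction counts cells at harvest, although few are present at treatment. Final density predicts output only when descendants produce as well as their ancestors. Otherwise, it overestimates it.

Your flask starts with a tenth as many infected cells as one at 0.6, so it might fall short. In DH12S, yield can track that starting number, dropping several-fold with early infection and vanishing after dilution, regardless of surplus helper. Loss of production over divisions is an unconfirmed explanation. Results are mixed across labs, and other strains tolerate dilution, so JM109 needs its own test.

1. Infect small cultures at 0.06 and 0.6, both at MOI 5.
2. Add kanamycin after two hours and shake overnight undiluted.
3. Digest particles from 1 mL of each with SDS and proteinase K, and run a 0.7% gel.
4. Keep the draft if the bands match. If the later infection is stronger, infect the full volume at 0.6.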